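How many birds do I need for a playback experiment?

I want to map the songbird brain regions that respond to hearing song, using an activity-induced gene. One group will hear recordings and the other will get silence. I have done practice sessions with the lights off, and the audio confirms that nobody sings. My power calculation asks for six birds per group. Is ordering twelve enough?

Best answer: Probably not, because you need six per group that stay awake, silent and still. Song can set birds hopping in complete darkness, and hopping induces these genes around the song nuclei. Including every nonsinger can therefore put movement areas on your auditory map.

Repeat your practice sessions under infrared video, find the qualifying fraction p for each condition, and test about 6/p birds in each. Provisionally budget twelve or more for playback alone. The evidence for that loss rate is slim, so let your pilot decide.

In the main experiment, count hops, steps and wing movements blind to treatment, starting an hour before the session. Before seeing any sections, derive a cutoff from resting controls, since no validated one exists. Then let that cutoff determine inclusion in both groups. Counts that merely sit in a spreadsheet protect nothing.

Call a region hearing-responsive when still listeners exceed still controls. Process movers separately, and describe induction found only in them as movement-associated. Report your exclusions, because calm birds may also be less responsive ones.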